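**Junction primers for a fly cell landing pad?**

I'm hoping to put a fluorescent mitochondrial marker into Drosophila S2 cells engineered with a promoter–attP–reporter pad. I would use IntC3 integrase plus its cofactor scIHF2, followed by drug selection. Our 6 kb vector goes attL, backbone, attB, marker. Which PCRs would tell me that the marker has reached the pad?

Cover both donor sites. At the SH3RF3 pad of human Expi293F cells, these proteins and an 11 kb antibody donor carrying attL and attB give selected, targeted clones that mostly contain the whole plasmid, inserted via attL. That isn't established for fly cells or your vector, but if it carries over, an attB screen would reject most real integrants.

Sketch attL entry (promoter–attP–backbone–attB–marker–attL–reporter), attB entry and entry of a backbone-free circle. Then amplify from your selected pool using a pad promoter primer with each of two partners: a backbone primer for attL and a marker-start primer for attB. Run parental S2 DNA as the negative and an attB-only integrant as the attB positive. Check lengths and sequences, as the marker reaction could read through backbone.

If nothing amplifies, investigate primers, integrase activity and random insertion. Otherwise, screen clones for every route you found and for backbone. Keep the ones whose two sequenced junctions, internal PCRs and copy number all fit one complete map.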